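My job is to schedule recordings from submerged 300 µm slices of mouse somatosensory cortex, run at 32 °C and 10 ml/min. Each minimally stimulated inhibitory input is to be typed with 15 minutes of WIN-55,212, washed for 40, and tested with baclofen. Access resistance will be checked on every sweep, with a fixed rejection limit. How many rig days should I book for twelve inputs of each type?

Drifting access is the obvious threat in recordings this long, but the sweep-by-sweep check will catch it. My estimate depends more on the fact that most of each session goes on saturating a simple identity test and clearing up afterwards. Substances with an affinity for lipid are slow to leave after a long soak, probably because a store has formed in the tissue. A short exposure might give the answer before much is stored.

Here the cannabinoid-sensitive inputs may still be depressed after 40 minutes. If I reject those, I'll fill the insensitive group on time and keep booking days for the other. If I keep them, baclofen gets measured against the wrong baseline.

Typing an input doesn't require full suppression. In juvenile rat CA1, at this flow and temperature, 2 minutes of 1 µM WIN takes about 40% off sensitive inputs, and roughly 5 minutes of ordinary washing restores them without an antagonist. That is thinly documented, and for mouse cortex it's only a reasonable hope.

I'll therefore book a few pilot days with exactly that pulse. They should show an averaged dip beyond baseline variation and then a stable recovery. If so, I'll allow about 25 minutes per recording, including baclofen and its reversal, and calculate days from the pilot yield. If recovery fails, I'll schedule WIN last.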